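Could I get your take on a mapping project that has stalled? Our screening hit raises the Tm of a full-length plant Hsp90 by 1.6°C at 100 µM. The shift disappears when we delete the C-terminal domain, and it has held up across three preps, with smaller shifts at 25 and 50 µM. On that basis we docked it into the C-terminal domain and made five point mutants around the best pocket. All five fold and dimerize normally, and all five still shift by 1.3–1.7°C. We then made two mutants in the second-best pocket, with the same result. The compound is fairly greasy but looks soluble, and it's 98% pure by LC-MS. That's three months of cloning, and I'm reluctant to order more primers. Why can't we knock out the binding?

My best bet is that the shift doesn't come from binding in a single pocket. A greasy compound at 100 µM can associate with several hydrophobic patches, or form colloids, and alter how the protein unfolds or aggregates. That would reproduce across preps, depend on dose and survive every mutation. Even a detergent can give a 1 to 2°C shift that vanishes when a domain is removed. Deleting the C-terminal domain also removes dimerization and changes the melt, so it doesn't establish where the compound binds.

The next possibility is a dye artifact, if you're using SYPRO Orange. After that comes real binding somewhere else, such as the N-terminal ATP site or a surface that exists only in the dimer. Seven uninformative mutants in the correct pockets seems least likely.

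I'd hold off on primers and spend a week testing the binding itself. Run DLS on 100 µM compound in assay buffer, since colloids are invisible by eye. Spin another sample at 20,000 g for 30 minutes, measure what remains by HPLC, and retest the supernatant. Then do dye-free melts by nanoDSF from about 3 to 200 µM, solubility permitting, with and without 0.01% Tween 20, including two unrelated proteins. Also compare 100 µM compound with 100 µM of the detergent CHAPS on both the full-length and deletion constructs, matching DMSO. Detergent effects vary by protein and can raise or lower Tm, so check direction and size on yours. Avoid detergent micelles with SYPRO Orange, because they raise the background.

If CHAPS reproduces your pattern, the melts can't establish a site. Loss of the shift after spinning or adding Tween points to aggregates, shifts in unrelated proteins indicate general stickiness, and a shift seen only with dye implicates the readout. In those three cases, drop the hit or try a few more soluble analogues.

If it survives, require saturable binding with plausible stoichiometry by SPR, adding STD NMR if binding is weak. Use radicicol to check that the protein is competent and to test competition at the ATP site. Compare full-length protein with the isolated domains, because saturable binding to a domain is much stronger evidence than losing a shift on deletion. Then use HDX-MS to locate the site before designing more mutants, and score those by Kd. If binding is undetectable or never saturates, move on to another hit.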